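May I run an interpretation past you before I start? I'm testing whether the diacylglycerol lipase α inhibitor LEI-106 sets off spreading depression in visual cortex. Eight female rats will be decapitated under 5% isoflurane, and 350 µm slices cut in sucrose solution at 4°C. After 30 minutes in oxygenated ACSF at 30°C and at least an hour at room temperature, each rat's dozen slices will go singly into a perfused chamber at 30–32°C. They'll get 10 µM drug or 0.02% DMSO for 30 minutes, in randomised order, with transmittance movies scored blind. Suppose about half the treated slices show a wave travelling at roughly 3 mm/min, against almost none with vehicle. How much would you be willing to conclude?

A transmittance front moving at 3 mm/min is characteristic of spreading depression, so I'd look at what else in your preparation could start or suppress one. Isoflurane suppresses it, but should wash out during recovery. Cold sucrose limits excitotoxic injury and is likewise long gone. Decapitation and cutting cause brief ischaemia and surface damage, and a dozen sequential recordings leave the last slices over six hours older than the first. Some could become unresponsive, but with half the treated slices producing waves, damage clearly hasn't hidden the effect. At worst it shifts the incidence, and randomisation spreads ageing across both groups.

Could the handling provoke waves instead? Warming raises oxygen demand, and a slice anchor or poor perfusion can stress tissue, but the vehicle slices share all of that and stay almost silent. DMSO at 0.02% adds only about 3 mOsm and, provided it matches the drug solution, is controlled too. Tubing may adsorb a lipophilic inhibitor, lowering the dose or carrying some into control runs, but either would narrow your difference.

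The remaining reagent is LEI-106 itself. It also inhibits ABHD6, which breaks down 2-AG, and at 10 µM you can't assume it acts only on diacylglycerol lipase α. That limits the mechanistic claim without weakening the comparison with vehicle.

Assuming the responding slices come from across your eight rats, I'd conclude that 10 µM LEI-106 sets off spreading depression in female rat visual cortex slices under these conditions, in about half of slices within 30 minutes. I'd describe that as consistent with reduced 2-AG synthesis. Attributing it firmly to the enzyme would take an unrelated inhibitor or a 2-AG rescue, but your design answers the question you asked, and I'd go ahead with it.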